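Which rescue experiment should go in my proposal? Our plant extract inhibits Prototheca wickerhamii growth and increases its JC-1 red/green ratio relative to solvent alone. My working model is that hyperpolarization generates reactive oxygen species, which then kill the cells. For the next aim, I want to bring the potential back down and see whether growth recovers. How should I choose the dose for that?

First check whether CCCP actually lowers the ratio in your cells, because the whole rescue depends on that. This uncoupler should dissipate potential, yet in P. wickerhamii it can move JC-1 toward red. You might be proposing to lower a potential that has already collapsed. How widely this happens across strains and protocols is unknown.

Put solvent, extract and several CCCP concentrations through one staining session, with unstained extract-treated cells to capture background. Examine both corrected channels and express each red/green ratio as a multiple of its matched solvent value.

If CCCP comes out clearly under 1, your interpretation is provisionally reasonable. Confirm it with a different potential probe, also checked against an uncoupler, before choosing rescue doses.

If CCCP comes out around 1 or higher, JC-1 cannot guide dosing. Don't rewrite the model around depolarization either, as the signal may be unrelated to potential. Finding more reactive oxygen species would not settle the direction.

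For now, describe a ratio increase from an unvalidated assay with known paradoxical behavior in this species, and make the rescue aim conditional on validation.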